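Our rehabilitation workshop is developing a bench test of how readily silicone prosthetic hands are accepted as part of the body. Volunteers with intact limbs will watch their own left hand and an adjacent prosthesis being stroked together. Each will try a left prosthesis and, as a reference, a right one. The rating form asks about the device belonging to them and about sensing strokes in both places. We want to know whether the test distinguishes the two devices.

Base the acceptance score only on the questions about belonging, and report sensation in both places separately. With the real hand in view, synchronous stroking can duplicate touch about as strongly for an opposite-sided hand as for a matching one, even as ownership falls. A whole-form total would add ratings that carry noise but little contrast, and a useful bench test might be discarded.

1. Word the ownership items without mentioning side, as in "The prosthesis felt like part of my body."
2. Counterbalance device order, and average only those items for each volunteer and device.
3. Compare the devices with a paired t-test, reporting the mean difference and its confidence interval.
4. Analyze dual touch in the same way as a secondary outcome. Strong sensation on the reference device does not show that it was accepted.

A moderate ownership effect needs roughly 25 volunteers for 80% power. The evidence for preserved touch is slight and concerns rubber hands, so pilot both outcomes with these prostheses before fixing enrollment.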